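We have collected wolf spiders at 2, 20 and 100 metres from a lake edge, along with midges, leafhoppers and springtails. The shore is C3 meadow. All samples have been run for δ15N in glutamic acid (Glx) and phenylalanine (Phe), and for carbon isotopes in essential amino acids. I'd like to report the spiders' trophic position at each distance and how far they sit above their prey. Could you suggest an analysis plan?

Plan on different equations for spiders and prey. A spider's Glx−Phe difference appears to exceed its diet's by only about 1.9‰, whereas ordinary steps add about 7.6‰. One standard equation for everything would therefore shrink a full level between spiders and prey to about a quarter.

Estimate each sample's algal protein share, f, from the carbon data, treating litter as terrestrial. Set β = 3.4f − 8.4(1 − f) and D = δ15N_Glx − δ15N_Phe.

For prey, trophic position is 1 + (D − β) / 7.64.

For spiders, it is 2 + (D − β − 1.89) / 7.64. The divisor stays the same because the lower links enrich normally.

The 1.89‰ figure is provisional, so include its standard deviation of 1.39‰ with your other uncertainties. Test it by subtracting the lowest prey's D from spider D within each energy channel, which gives a noisy ceiling on spider enrichment. Revising it would change absolute positions but leave your distance contrasts intact. Wolf spiders also eat other spiders, and those extra links will be undercounted.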